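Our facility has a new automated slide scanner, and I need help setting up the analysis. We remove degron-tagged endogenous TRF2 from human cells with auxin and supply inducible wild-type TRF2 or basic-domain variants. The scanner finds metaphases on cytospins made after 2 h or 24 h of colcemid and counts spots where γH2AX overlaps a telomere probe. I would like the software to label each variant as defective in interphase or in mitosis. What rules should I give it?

The most important change is to have the scanner count untreated interphase nuclei for every variant. The tempting rule labels 2 h spots as inherited and later gains as mitotic, relying on the roughly four hours of arrest that normally precede deprotection. A single TRF2 substitution can apparently shorten this interval, however you remove the endogenous protein. That rule could therefore label a purely mitotic defect as an interphase one.

1. Include undepleted controls, depleted cells with empty vector, wild-type rescue and every variant. For phospho-sites, include alanine and aspartate versions, since opposite effects support phosphoregulation while matching defects are ambiguous.

2. Keep auxin and induction schedules matched. Collect cells without colcemid and after 2 h and 24 h at 100 ng/mL.

3. Acquire at least 45 nuclei, 15 early metaphases and 30 late metaphases per line in each of three biological replicates. Check some automated calls by eye.

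4. Require depletion to raise nuclear spots and wild-type rescue to suppress them. If either check fails, the software must not call a variant normal in interphase.

5. Compute the variant mean minus the wild-type rescue mean for each sample type and replicate. Do not subtract across nuclei and spreads, which resolve spots and sister telomeres differently.

6. Label a nuclear excess "interphase defect, early foci possibly inherited". Label a 2 h excess with normal nuclei "accelerated mitotic deprotection", where 24 h minus 2 h measures only later accumulation. Label an excess confined to 24 h "requires prolonged arrest". If nuclear data are missing, leave any 2 h excess "unassigned".

7. Display undepleted controls beside each result. Overexpressed wild-type TRF2 suppresses even late foci, so exceeding it may reflect a normal arrest response.

Evidence for acceleration comes from fixed fibroblasts expressing ectopic mutants, so establish each label in your own cells. To check for a brief late-G2 defect, add a G2 marker and shorter arrests.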